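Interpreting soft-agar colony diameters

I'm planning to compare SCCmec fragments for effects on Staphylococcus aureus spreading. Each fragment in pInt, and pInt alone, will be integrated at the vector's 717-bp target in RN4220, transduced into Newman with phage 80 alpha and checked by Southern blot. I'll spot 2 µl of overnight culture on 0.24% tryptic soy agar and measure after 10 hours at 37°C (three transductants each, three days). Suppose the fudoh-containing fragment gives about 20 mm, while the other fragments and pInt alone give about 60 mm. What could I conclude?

Let's start with what the diameter responds to. S. aureus has no flagella, so on wet agar it slides outward through growth and surfactant action, largely from agr-controlled phenol-soluble modulins. A small colony could therefore reflect less surfactant, much poorer growth or a drier surface. Drying differences are unlikely to follow one construct across three days, and a growth defect large enough to cut the diameter threefold should be noticeable in our cultures.

Now suppose the fragment did nothing, and putting DNA into the chromosome was what impaired spreading. We would then expect pInt alone and the other fragments to give small colonies too, since they occupy the same site, as checked by Southern blot. They all reach 60 mm, so integration cannot explain the 40 mm gap. An insert-specific effect on neighbouring genes is conceivable, but it would have to cripple spreading at a site that tolerates every other construct, which is unlikely.

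Could we have picked up an agr defect along the way? RN4220 is agr-impaired, and spontaneous agr mutants do arise. However, the defect would have to appear in all three fudoh transductants and none of the others. If these are independent transductants and the constructs were handled alike, that is a poor explanation.

We could therefore conclude that the fudoh-containing fragment, integrated in the chromosome, is sufficient to suppress Newman spreading strongly, reducing diameter by about two-thirds, while the other tested fragments have no detectable effect. We should word this as a property of the fragment, because the fudoh region overlaps psm-mec, whose RNA can dampen agr activity. Naming the active product would take mutations that disrupt each separately, and showing that the region is necessary for poor spreading in MRSA would take a deletion from the native cassette.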